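Testing whether a drug response requires kinase dimerization

The BRAF dimer-interface mutation R509H weakens binding of representative type I inhibitors about four- to sevenfold, judged by tracer displacement from a purified, solubility-engineered kinase domain. Type I inhibitors bind an active-like conformation, whereas type II inhibitors bind an inactive-like one. Representative type II inhibitors bind the mutant normally and still dimerize it in HEK293T cells, with two- to fourfold lower potency.

Both effects complicate using R509H to test dimer dependence. The mutation strongly reduces type I potency at inducing KRAS-BRAF association, but weaker binding can exaggerate the apparent dependence. Type II responses largely survive, but persistent dimers mean this does not show independence.

Why binding weakens is unknown, as is how much of the cellular shift comes from weaker binding rather than lost dimers. Binding effects are not established for full-length BRAF in cells, other interface mutations or other kinases.

Validate the mutant for each compound.

1. Prepare time-resolved FRET binding assays for wild type and mutant. A workable setup uses 50 nM His-tagged kinase domain, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer. Use 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.

2. Titrate inhibitor and incubate for one hour at room temperature. Excite at 340 nm, read the 665/615 nm ratio, subtract antibody-plus-tracer blanks, normalize to vehicle and fit four-parameter curves. IC50 values near the protein concentration can hide differences, so lower that concentration if needed. Measure tracer Kd for each protein. With little ligand depletion, Ki = IC50 / (1 + [tracer]/Kd).

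3. Measure dimerization and your response in cells for both proteins over the same doses. BRET between membrane-targeted kinase domains works for dimerization, with two hours of drug at 37 °C.

4. Check whether the mutant preserves binding while eliminating drug-induced dimers. If so, a lost response supports dependence, and a retained one supports independence. If binding weakens, first try doses confirmed to saturate both proteins in cells, an unproven remedy, then another compound or mutant. If dimers persist, the test is inconclusive.

For supporting evidence, test a dimer-enhancing mutant such as BRAF E586K without drug, and compare potencies for dimerization and your response across compounds. Both can support a role for dimerization without proving it necessary.

If you cannot run the check, or no compound and mutant pair passes it, report the responses and leave the dimerization requirement unresolved.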